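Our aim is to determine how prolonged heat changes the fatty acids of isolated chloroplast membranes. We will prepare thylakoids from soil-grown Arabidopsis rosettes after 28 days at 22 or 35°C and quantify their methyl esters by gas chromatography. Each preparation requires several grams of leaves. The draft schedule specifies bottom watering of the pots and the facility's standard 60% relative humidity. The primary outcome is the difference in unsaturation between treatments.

The comparison requires leaves that grew in the heat, so the 35°C cabinet will instead run at 80% relative humidity or higher for all 28 days. Above about 32°C, bottom watering and transpiration cannot be trusted to sustain these plants in ordinary chamber air. We could end up extracting membranes from stalled or dying tissue.

Evaporative demand is the probable cause. At 60%, the hot cabinet would have roughly twice the vapor pressure deficit of the control, whereas 80% brings both to about 1.1 kPa.

We will log conditions beside the rosettes, add a humidifier if necessary, and then recheck temperature. The 80% figure is a working minimum without a published humidity series, so spare pots will test it beforehand. Experimental seedlings will enter after seven days at 17°C.

Weekly leaf counts must show continued growth. Any failure will prompt a humidity comparison at 35°C. For growing plants, we will compare the double bond index, Σ(mol% × number of double bonds)/100, and report measured humidity with each temperature.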